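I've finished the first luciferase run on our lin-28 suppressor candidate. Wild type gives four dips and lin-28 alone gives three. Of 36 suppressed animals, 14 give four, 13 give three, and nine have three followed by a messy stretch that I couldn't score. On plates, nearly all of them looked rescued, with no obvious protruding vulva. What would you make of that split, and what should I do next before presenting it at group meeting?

My best bet is partial suppression, with the nine attempting a fourth molt that goes wrong. In lin-28 backgrounds, a rise or incomplete dip there can mean the pharyngeal cuticle failed to shed, though only microscopy can confirm it. This can be specific to liquid culture, so animals may look rescued on plates. Vulval morphology and molt number can also be rescued separately.

1. Inspect the raw traces, blind to genotype if possible. Look for rises replacing the fourth dip, and don't assume they mean bursting. Late food depletion or a dying animal can also look messy, and clustering at the plate edge suggests evaporation. Check that the three-dip animals were recorded well beyond when a fourth was due, since slow development could mimic failed rescue.
2. Confirm that the suppressor is homozygous. Single several adults and assay their lines separately. The same split in every line supports incomplete penetrance, whereas differences between lines suggest segregation.
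3. Repeat with both controls, ideally adding the suppressor alone, and record 12 to 24 hours longer with ample food.
4. Recover animals of each class from their wells, matched to their traces, and check head, vulva and alae by DIC. Failed shedding leaves old cuticle attached at the mouth, whereas bursting extrudes tissue through the vulva. Score alae at the third molt in plate-grown siblings too, as precocious alae would show incomplete rescue.

You can present it now as one preliminary run in liquid: 14 of 36 (39%) with four molts, 13 with three and nine unresolved. Keep those nine as their own category, counting them as attempted fourth molts if confirmed, and show aligned traces from all three groups beside the controls.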